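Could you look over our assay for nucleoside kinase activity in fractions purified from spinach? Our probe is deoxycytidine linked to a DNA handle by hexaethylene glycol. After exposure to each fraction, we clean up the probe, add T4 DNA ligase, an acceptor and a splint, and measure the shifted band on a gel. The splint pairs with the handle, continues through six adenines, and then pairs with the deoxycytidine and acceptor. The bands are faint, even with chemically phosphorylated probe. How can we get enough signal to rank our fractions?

Those six adenines face a linker that typically spans only about 19 Å. Stacked, they span roughly 29 Å, which probably keeps your nucleotide from reaching the junction. Unpaired bases there must fit the linker's reach or loop out, and adenines resist looping, so concentrating your fractions would miss the problem.

Reorder the splint with two thymidines, since two bases span about 19 Å. If you must keep six positions, use thymidines and incubate overnight. The mechanism is inferred, so run old and new splints beside each other with your phosphorylated probe before ranking anything.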